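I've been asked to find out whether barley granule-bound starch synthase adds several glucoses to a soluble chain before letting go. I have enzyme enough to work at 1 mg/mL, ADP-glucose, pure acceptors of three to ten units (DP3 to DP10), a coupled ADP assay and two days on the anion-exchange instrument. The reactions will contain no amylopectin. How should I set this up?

Whatever I start with, the reaction will keep making new substrates, each longer than the last. When an enzyme treats members of such a series differently, the answer depends on where I enter it. I could stop before the interesting behaviour begins, or mistake quick recapture of a favoured product for a failure to release it.

This enzyme does have a break, though nobody knows why. It looks distributive through DP6, lets DP7 accumulate, and appears processive from about DP8, where activity nearly triples. A brief maltotriose reaction would therefore tell me that it always lets go. DP7 alone would exaggerate retention, since its first product is already a fast substrate.

So I'll begin with initial rates on every length, using 10 mM acceptor and 1 mM ADP-glucose to locate the jump, and get relative rates at subsaturating acceptor for a distributive model. Then I'll run DP9 and maltotriose side by side, each at 5 mM with 7.5 mM donor, sampling from a few percent conversion until the donor runs out.

I'll compare both series with the model at equal glucose incorporation, looking for a long tail while the starting acceptor still exceeds its first product. For DP9, I'll also extrapolate the fraction of products with multiple additions to zero conversion. A positive intercept would support processivity at that length.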